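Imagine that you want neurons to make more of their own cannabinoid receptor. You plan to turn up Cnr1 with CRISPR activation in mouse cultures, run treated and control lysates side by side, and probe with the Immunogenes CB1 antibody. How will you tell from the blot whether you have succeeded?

Your eye will go to the darkest band, near 33 kDa, but that one shows no clear change. The response is in the fainter 45 kDa band, which climbs roughly two- to fivefold. Labs differ on this result, so test it in your own lysates. Use a twofold dilution series to find each band's linear range. Then correct each band for loading and divide by its own control average. Write down two fold changes, each labeled by mass, and look first to the 45 kDa value to judge your success.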